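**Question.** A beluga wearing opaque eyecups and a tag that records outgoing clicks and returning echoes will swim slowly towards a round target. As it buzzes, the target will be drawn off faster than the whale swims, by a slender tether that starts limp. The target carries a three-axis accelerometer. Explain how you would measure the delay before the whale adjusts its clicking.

**Model answer.** Visual cueing by the handler can be dismissed, since the eyes are covered.

The harder issue is that the target can move without presenting anything new to its pursuer. Whenever an object's first motion leaves its signal unaltered, a delay measured from that motion overstates the time taken to react.

As the tether firms up, it should turn the target, and a sphere reflects alike from every side. The accelerometer would then fire while the whale probably still perceives a stationary object. In porpoises this can roughly double the apparent latency. For a beluga rig, the error has to be checked.

I would plot successive echo envelopes against click time, keep trials with a clear V in target range, and count from its vertex to the first above-chance lengthening of click intervals. Acceleration would serve to quantify each pull's vigour. Finally, I would measure the sensor's head start and see whether echo strength and slope stay constant during it. Should responses appear at or before the vertex, I would also give latency from the first bend in the trace.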